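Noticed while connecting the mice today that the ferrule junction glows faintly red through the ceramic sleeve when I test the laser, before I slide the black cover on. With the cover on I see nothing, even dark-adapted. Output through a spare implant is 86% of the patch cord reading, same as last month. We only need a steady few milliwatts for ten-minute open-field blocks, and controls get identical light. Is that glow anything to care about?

No, that glow is normal. A little light always escapes where two ferrules meet, and the ceramic sleeve scatters it so you can see it. Transmission of 86% is good, and an unchanged reading since last month says the connection isn't deteriorating.

The only concern would be the mouse seeing it, and your cover and light-matched controls take care of that. Keep cleaning the ferrule faces, seating them fully and checking power as usual, and go ahead with your sessions.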